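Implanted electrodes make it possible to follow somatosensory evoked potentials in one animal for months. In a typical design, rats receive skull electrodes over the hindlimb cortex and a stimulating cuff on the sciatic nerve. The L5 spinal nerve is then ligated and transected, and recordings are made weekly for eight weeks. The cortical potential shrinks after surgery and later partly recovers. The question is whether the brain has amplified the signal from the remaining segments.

Central amplification can be inferred only after changes in the incoming volley are accounted for. Here the volley may grow, since L5 axons can bypass the tie and re-enter the sciatic nerve. A sciatic electrode can excite them by two weeks, earlier than their arrival in the paw at three to four.

End the series with a terminal session. Record the cortical potential, then expose the ligature and search its ventral surface under magnification for a strand, which is clear when new and whiter with age. Whatever the knot looks like, free the stump and sever it, with every outgrowth, at the original lesion. Record again at the same stimulus strength. Afterward, verify that sciatic shocks evoke nothing in centrally cut L5 dorsal root filaments, sampling most of the root.

Recovery that persists is carried by spared fibers. A drop suggests an L5 contribution, although the cut also removes spontaneous L5 activity that may sustain spinal excitability. Treat the weekly records from week two onward as potentially mixed input.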